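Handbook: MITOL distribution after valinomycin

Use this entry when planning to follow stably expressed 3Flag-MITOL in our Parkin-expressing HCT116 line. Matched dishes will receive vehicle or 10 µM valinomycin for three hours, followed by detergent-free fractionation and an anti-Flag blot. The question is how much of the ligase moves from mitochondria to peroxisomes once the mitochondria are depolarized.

Allow three lanes per dish, because the final supernatant must be blotted with the two pellets. Four transmembrane segments do not guarantee pelleting. In needle-homogenized HeLa cells, much transiently expressed MITOL remains suspended at 20,400 × g, although imaging places it on mitochondria. How much remains at 100,000 × g is unsettled.

1. Treat the dishes without NMS-873. Relocation requires p97/VCP, and 10 µM of this inhibitor in the culture blocks it completely.
2. Harvest into cold 20 mM HEPES-NaOH (pH 7.5), 0.25 M sucrose, 1 mM DTT, 2 mM EGTA and EDTA-free protease inhibitors. You may add 10 µM NMS-873 here, but its benefit is unproven, and the HeLa band appears despite it.
3. Open the cells with four Potter-Elvehjem strokes, then spin at 800 × g for 5 minutes to remove nuclei.
4. Spin the supernatant at 3,000 × g for 10 minutes to collect mitochondria, along with some peroxisomes.
5. Spin the resulting supernatant at 100,000 × g for 30 minutes. This gives a peroxisome-rich pellet almost free of mitochondria. Save the liquid and record its volume so that loading can be matched.
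6. Blot equal cell equivalents of both pellets and that liquid for MITOL, Tom20, PMP70 and LDH. The markers locate mitochondria, peroxisomes and cytosol, and the third lane reveals MITOL that a pellet comparison would miss.
7. Divide the second pellet's MITOL signal by the sum for both pellets. Expect about a quarter with vehicle and roughly a third to a half with valinomycin. This describes pelleted protein only, so also calculate the supernatant's share of all three lanes.
8. Report both values. Because a spin cannot establish where the protein sat in living cells, label the supernatant signal "unpelleted MITOL" unless intact-cell imaging supports a cytosolic pool.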